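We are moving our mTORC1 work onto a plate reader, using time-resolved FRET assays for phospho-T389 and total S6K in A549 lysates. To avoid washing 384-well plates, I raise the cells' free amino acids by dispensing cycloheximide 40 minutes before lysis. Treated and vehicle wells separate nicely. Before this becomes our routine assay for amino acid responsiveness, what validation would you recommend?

Most people would first add rapamycin wells or confirm the effect with a second translation inhibitor. Neither establishes that amino acids are responsible. Any translation block cuts off the supply of NPRL2, a short-lived member of GATOR1, which acts as a brake on mTORC1. Rapamycin silences the readout whether nutrients rose or that brake weakened. Proteasome inhibition is no clean answer either, since it moves NPRL2 into the nucleus and curtails amino acid recycling.

I would accept the washes and build the routine assay this way:

1. Exchange into medium lacking amino acids and incubate for 50 minutes, with dialyzed serum if the cells need serum.
2. Dispense a prewarmed, pH-neutral amino acid mix, glutamine included, to regular medium levels. Starved control wells receive a blank addition. Keep glucose and serum identical throughout.
3. Lyse at 10 minutes and compare the phospho-to-total S6K ratios.

Simply shortening the drug pulse may not suffice. With a half-life of about 15 minutes, over a third of NPRL2 would be gone in 10. That figure applies to overexpressed, tagged protein, and how much the loss adds to signaling is unknown. If cycloheximide is unavoidable, qualify it in A549 cells:

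1. Harvest larger wells after 0, 5, 10, 15 and 30 minutes of drug or vehicle.
2. Run your FRET assays, quantify intracellular amino acids, and blot for NPRL2 itself, since NPRL3 persists. Detection is difficult, so confirm the band with depleted cells or use an endogenous tag.
3. Plot ln(NPRL2/loading control) against minutes, and calculate half-life = −0.693/slope.
4. Choose a lysis time at which amino acids and phosphorylation have increased while NPRL2 is still intact. Even then, decay of REDD1 or another unstable inhibitor may contribute.
5. If no time qualifies, describe the assay only as measuring the response to blocked translation.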